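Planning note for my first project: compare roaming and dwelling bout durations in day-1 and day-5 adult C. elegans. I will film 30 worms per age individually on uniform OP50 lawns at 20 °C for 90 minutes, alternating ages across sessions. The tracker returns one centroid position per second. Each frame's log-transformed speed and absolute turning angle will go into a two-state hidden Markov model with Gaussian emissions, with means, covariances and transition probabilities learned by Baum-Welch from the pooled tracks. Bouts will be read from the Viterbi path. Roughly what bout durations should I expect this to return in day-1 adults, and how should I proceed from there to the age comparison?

Roaming and dwelling are usually understood as states lasting minutes, with roaming often around a minute or a few and dwelling longer. Whether the model recovers them depends on what varies between one-second frames.

A dwelling worm makes short forward movements, reverses and pauses, while a roaming worm occasionally slows or turns. These events last seconds. When displacement is small, centroid jitter also makes turning angle nearly random, and the logarithm stretches tiny speed differences into large ones. Pauses can thus form a distinct cluster that attracts one of the two Gaussian states.

Viterbi decoding might seem to suppress such flicker, but its switching penalty comes from the learned transition probabilities. The model treats frames as independent given the state, so several correlated frames of movement count as repeated evidence for a switch. Baum-Welch can then improve the likelihood by learning fast transitions between moving and pausing, with nothing requiring it to find the slower states. The likely output in day-1 adults is bouts of a few seconds to a few tens of seconds, an estimate from these movement timescales that will depend on tracker noise.

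Alternating ages handles session drift, and pooling gives both ages a common state definition. Neither fixes this problem: slower day-5 worms could cross the fitted boundary at a different rate even with unchanged roaming and dwelling. Ninety minutes should capture multiple true bouts, although the longest will be censored.

The frame-level fit therefore carries a substantial risk of reporting an age difference in brief pauses as a difference in behavioral state. The filming can stay as planned, but speed and turning should be averaged over roughly 10-second windows before transformation and fitting. The decoded states should then be checked against a few blindly hand-scored tracks of each age. Once they agree, bout durations can be compared with the worm as the replicate, treating bouts cut off by the recording as censored.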